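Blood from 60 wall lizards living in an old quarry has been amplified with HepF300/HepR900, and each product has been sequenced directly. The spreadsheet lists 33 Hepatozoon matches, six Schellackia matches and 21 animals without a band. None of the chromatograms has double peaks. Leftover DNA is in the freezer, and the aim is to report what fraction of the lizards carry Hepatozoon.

Score the six Schellackia lizards as undetermined for Hepatozoon. This follows from how a trace forms. When both parasites are present, these primers favor Schellackia, its product takes over, and sequencing displays only that product. Single and mixed infections can therefore look identical.

With P positives and U unresolved among N animals, between zero and U positives are hidden. Detected prevalence thus runs from P/N to (P+U)/N, here 55% to 65%. Narrow it by retesting the six with hemogregarine-specific PCR or melt-curve qPCR. The preference rests on few observations, and known mixtures let you check it.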